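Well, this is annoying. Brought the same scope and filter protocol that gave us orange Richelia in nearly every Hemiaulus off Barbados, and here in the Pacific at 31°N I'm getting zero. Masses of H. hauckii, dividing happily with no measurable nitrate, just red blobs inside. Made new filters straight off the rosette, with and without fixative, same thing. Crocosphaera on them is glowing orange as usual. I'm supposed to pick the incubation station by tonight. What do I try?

Crush live cells on glass, because Richelia is probably there. In H. hauckii blooms around 30°N in the Pacific it can fluoresce only red, like the chloroplasts, and optical interference from the filter hides it even when nearly every host carries it. Orange Crocosphaera largely clears your optics but can't validate that zero. Vigorous growth without nitrate also hints at fixation, although recycled nitrogen could support it.

Take a gentle net tow, mount live chains in seawater, count the hosts, then press the coverslip to spread their contents. Look at 400× or more under epifluorescence that passes red, plus phase contrast if you have it. You want short trichomes with a larger, thick-walled terminal heterocyst, whatever their colour. Green excitation or DAPI may help, but don't rely on either. Check 30 to 50 hosts from many chains. If there are no trichomes after crushing, they may really lack Richelia or carry a different, unpigmented partner.

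Either way, I'd choose the station with the densest healthy Hemiaulus. Run triplicate 24 hour 15N2 incubations and split them at 10 µm afterwards, so most Crocosphaera is separated out, checking the large fraction for clumps and Trichodesmium. If you can, add a whole-water set at a second station as insurance.

Freeze a filter of the large fraction and some picked, rinsed chains for nifH sequencing, and fix incubated chains for nanoSIMS. Those can confirm identity and activity ashore, but score symbionts live at each station. Log the filter zeros as "not detected on filters" and keep the host counts. Hosts per litre times mean heterocysts per crushed host gives heterocysts per litre, assuming the tow represents your bottle depths.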